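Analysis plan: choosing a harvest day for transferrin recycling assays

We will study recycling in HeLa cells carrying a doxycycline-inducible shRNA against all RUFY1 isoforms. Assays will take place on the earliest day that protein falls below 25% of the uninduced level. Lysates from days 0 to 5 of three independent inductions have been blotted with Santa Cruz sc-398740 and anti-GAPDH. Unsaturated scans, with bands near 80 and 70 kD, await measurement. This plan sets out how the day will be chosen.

The decision will rest on the 80 kD band alone. In HeLa, the 70 kD band seen with sc-398740 withstands RUFY1 knockdown and is considered non-specific, although it runs where the short isoform would.

Including it could make the threshold unreachable. If a constant band supplies a fraction f of the summed uninduced signal, then:

Apparent fraction remaining = (1 − f) × true fraction remaining + f

Were f to be 0.3, even complete depletion would read as 30% remaining, and we would reject a working cell line.

1. We will confirm band identity with our antibody lot by running uninduced lysate beside a knockout or an independently verified knockdown of all isoforms. This matters because the existing evidence is limited and the cross-reacting protein is unidentified.
2. We will box the 80 kD band and a local background region, excluding the 70 kD band from both. Samples with merged bands will be rerun with longer separation.
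3. With bands bright against a dark field, we will calculate S = area × (band mean − background mean) for RUFY1 and GAPDH.
4. We will calculate S₈₀ / S_GAPDH for each lane and divide by the mean uninduced ratio from the same blot to obtain the fraction remaining.
5. We will apply identical boxes to the depleted reference lane. If much signal remains, we will check for incomplete depletion or stray signal inside the box before proceeding.
6. We will select the first day on which the fraction remaining, averaged across inductions, is below 0.25.

The criterion will be reported as depletion of long-isoform RUFY1, the main form in HeLa. Some short isoform may lie under the excluded band, so any claim about total RUFY1 will require an antibody validated for both forms.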